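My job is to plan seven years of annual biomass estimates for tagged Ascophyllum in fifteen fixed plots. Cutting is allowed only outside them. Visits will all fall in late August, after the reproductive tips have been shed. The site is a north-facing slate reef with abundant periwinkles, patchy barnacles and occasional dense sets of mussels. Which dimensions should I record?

Seasonal reproductive weight is the obvious worry, but visiting after shedding takes care of that. I am less comfortable about inferring mass from outside dimensions, which include whatever is caught within them. Any such total flatters the component that it is named for. Microbiologists get this when they count all the dye lost from a culture as bound to polysaccharide, although their antibiotic has precipitated some.

With the customary maximum circumference, my second contributor would be mussels in the canopy. Settlement years would look like growth years. Nor could I pick the bundles clean, because the shoots break when pulled from the byssus threads, and I would be causing the next year's losses.

I will forgo the best-fitting predictor for one that survives a mussel year. Plants over 10 cm get length and circumference 2–3 cm above the holdfast, at steady tape tension. Those of 2–10 cm get length alone. I will measure about 200 outside plants identically, clean and weigh them, and fit log mass to the log of length times basal circumference, with a separate length equation for the small ones.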